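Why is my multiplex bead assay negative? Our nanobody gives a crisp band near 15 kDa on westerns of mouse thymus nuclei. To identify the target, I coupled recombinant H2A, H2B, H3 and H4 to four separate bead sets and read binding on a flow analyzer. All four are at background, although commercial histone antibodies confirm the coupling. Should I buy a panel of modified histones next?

Try assembled histones first. Each bead offers one polypeptide, but a nanobody can require the H2A–H2B dimer and still give a clean denaturing western band. The partners overlap in the gel and probably reassociate on the membrane as SDS leaves.

Add beads carrying H2A–H2B dimers and H3–H4 tetramers. Also repeat your western under its original conditions with each histone alone, both natural pairs and all four, keeping each protein at the same load, around 0.5–1 µg. A positive pair with negative components indicates partner dependence.

Confirm that by overlay: blot the partners separately, incubate replicate strips in the other partner or buffer, wash, and probe. Only strips given the complementary histone should react. Then run an ELISA on singles, dimers, tetramers and nucleosomes, diluting the coating from about 10 µg/mL. Include an irrelevant nanobody, and verify coating with your commercial antibodies.

This behavior is documented for one nanobody, so its frequency is unknown. If the complexes also fail, the modified panel becomes a sensible purchase.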